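A bacteriologist would naturally assume that a preculture which permits growth selects for nothing. But remove a mutation needed to use a nutrient, grow the cells on that nutrient plus a supplement, and compensating mutants probably multiply. The removed mutation then looks unnecessary.

My other reading concerns T cells carrying an HIV reporter. Integrated copies dwindle as cultures divide, probably because cells expressing them fall behind, so late harvests misstate initial integration. Both measurements come after competition has edited the sample.

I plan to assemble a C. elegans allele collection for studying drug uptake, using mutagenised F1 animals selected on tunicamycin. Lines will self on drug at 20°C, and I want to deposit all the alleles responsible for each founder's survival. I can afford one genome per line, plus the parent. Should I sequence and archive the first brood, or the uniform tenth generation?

My passages also allow competition, which removes burdens once they are dispensable. A founder might need two recessive loss-of-function alleles, each heterozygous. If one protects alone when fixed, a partner with sterile homozygotes would probably fade like those viral copies. Without selection or linkage preserving it, about 0.2% of fertile worms carry it at generation ten. My collection would lack it.

First brood, then, unbackcrossed and with heterozygous calls retained. I won't discard those because a later line breeds true or one gene rescues it. Sterile or lethal candidates go over balancers, and I'll genotype a thawed sample before depositing anything.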